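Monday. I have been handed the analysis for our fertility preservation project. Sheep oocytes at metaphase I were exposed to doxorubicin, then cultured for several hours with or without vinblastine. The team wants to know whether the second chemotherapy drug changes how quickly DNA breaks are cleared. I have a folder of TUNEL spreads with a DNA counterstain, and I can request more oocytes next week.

Most people would start by equating lost fluorescence with repair. But vinblastine removes microtubules, and damaged mouse oocytes recovering in nocodazole develop disorganised bivalents that label weakly despite remaining damaged, probably through poor enzyme access. My worst group could look best. Whether sheep and vinblastine behave that way needs testing.

Vinblastine-only and time-zero samples won't reassure me, because the trouble develops when damaged chromosomes recover without a spindle. I'll therefore count cruciform bivalents in the recovered groups first, and distrust their intensities if shapes differ.

Next week I need undamaged, freshly damaged and recovered oocytes, with and without vinblastine, split between TUNEL, SMC3 and SMC4 axis scoring, and comets. Lysis sidesteps the access question. I'll run alkaline comets, plus neutral ones for double-strand claims, and compute (recovered − undamaged)/(freshly damaged − undamaged) for each assay and replicate. Phosphorylated MDC1 chromosome-to-pole ratios and a taxol arm will provide cross-checks.

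I'll report faster clearance only if comets agree. Faint, misshapen bivalents with persistent tails would mean we are missing damage.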